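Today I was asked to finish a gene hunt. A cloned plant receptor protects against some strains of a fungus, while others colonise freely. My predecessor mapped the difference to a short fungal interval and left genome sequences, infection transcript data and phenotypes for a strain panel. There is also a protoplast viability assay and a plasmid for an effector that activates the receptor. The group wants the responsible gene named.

My instinct is to pair each candidate with the receptor and watch for death. But a map shows only what varies. Every strain could carry the trigger, with the colonisers also carrying an active suppressor. The map would then mark the suppressor, and all my pairs would stay alive, including the right one. My first screen must therefore ask whether candidates prevent death as well as cause it.

First, I will locate the known effector and compare its presence, sequence and expression with the phenotypes. If it lies in the interval and explains them, suppression matters less. If colonisers express it intact, suppression becomes a serious possibility.

Second, I will clone that trigger and both the blocked and colonising alleles of every candidate with any protein or expression difference, however small. Signal peptides come off if recognition is intracellular.

Third, I will establish that receptor plus trigger kills protoplasts of the host itself, since another species might lack signalling partners. If the receptor kills alone, I will use less DNA.

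Fourth, I will run receptor alone (B), receptor plus trigger (D), receptor plus each allele, and receptor plus trigger plus each allele (S) side by side. The trigger dose stays constant, and a neutral construct replaces anything omitted. Matching wells without receptor will expose toxicity or general reporter effects.

Fifth, I will calculate (S − D)/(B − D) within each preparation, where zero means no rescue and one means full rescue. A suppressor fits if the colonising allele rescues at least partly, the other does not, and neither alters the baseline. Receptor-dependent death from only the blocked allele means ordinary recognition.

Last, I will see whether the tested alleles predict the panel, marking other variants as untested. Binding or phosphorylation cannot substitute, since unrecognised variants can show both. Even a clean rescue rests on overexpression and will leave the mechanism open.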